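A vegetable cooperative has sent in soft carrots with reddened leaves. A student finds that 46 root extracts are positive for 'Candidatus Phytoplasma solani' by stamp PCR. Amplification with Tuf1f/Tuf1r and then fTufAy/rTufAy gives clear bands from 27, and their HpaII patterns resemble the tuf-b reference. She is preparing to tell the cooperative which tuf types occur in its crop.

**1. What should she do about the other 19 roots?**

She should amplify their original extracts with fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. In beet, the standard primers can miss almost half of infections, and switching recovers most of those.

**2. Can she report tuf-b yet?**

No, because tuf-d looks like tuf-b with HpaII. Every product also needs a separate TaiI digest at 65°C, alongside references amplified with the same primers.

**3. Will switching work equally well in carrots?**

That is uncertain, as the evidence comes from beet. She should include a known positive and count how many roots each system types.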